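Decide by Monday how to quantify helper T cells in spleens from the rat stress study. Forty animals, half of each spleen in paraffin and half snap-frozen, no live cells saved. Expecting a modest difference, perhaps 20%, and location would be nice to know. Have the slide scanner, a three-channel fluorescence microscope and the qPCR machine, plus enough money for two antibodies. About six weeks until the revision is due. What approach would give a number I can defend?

Use CD3 and CD4 immunofluorescence with DAPI on the frozen halves, and count double-positive cells. Rat macrophages and most marginal zone B cells also carry CD4, so CD4 staining alone would mislead, as would qPCR, which also loses location and struggles with a 20% difference.

1. Buy a rabbit anti-CD3 validated for rat frozen and paraffin tissue, and mouse anti-rat CD4 (W3/25), which is unreliable in paraffin. Use rat-adsorbed secondaries, borrowing them if necessary.
2. Pilot three spleens in week one, using 6 to 8 µm sections fixed in cold acetone for ten minutes. Start primaries around 1:100 and include secondary-only controls. Expect a CD4-positive, largely CD3-negative band in the marginal zone, which is mainly B cells.
3. Stain three well-spaced sections per animal in weeks two and three, balancing groups across batches.
4. Image about ten systematically sampled fields per section, blinded and at fixed exposure.
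5. Count in QuPath, checking a subset by hand. Report cells per square millimeter overall and separately for periarteriolar sheaths and red pulp, with the animal as the statistical unit. Outline the sheaths using CD3, so that you don't take in the marginal zone.

Include spleen weights if you have them, since stress can shrink the organ and raise density without adding cells. With two groups of twenty, you can reasonably detect 20% if variation between animals is around 20% or less.

If the pilot shows too much freezing damage, run chromogenic CD3 on the paraffin halves, scan the slides, and report the result as total T cells.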